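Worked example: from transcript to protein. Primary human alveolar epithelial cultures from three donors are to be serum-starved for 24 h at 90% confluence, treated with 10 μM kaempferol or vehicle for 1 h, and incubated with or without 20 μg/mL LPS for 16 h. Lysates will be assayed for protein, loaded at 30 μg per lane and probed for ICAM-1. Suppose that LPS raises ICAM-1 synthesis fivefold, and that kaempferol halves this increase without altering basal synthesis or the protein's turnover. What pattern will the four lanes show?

I first wonder whether kaempferol could injure cells already starved for a day, lowering ICAM-1 through toxicity. That would take substantial damage, and 10 μM is a modest dose that near-confluent epithelium generally tolerates. Equal protein loading largely corrects for cell loss, and unchanged basal synthesis argues against general poisoning. The vehicle, presumably dilute DMSO, is matched across lanes.

Kaempferol is also a reducing agent, so it could inflate a copper-based protein assay and make me underload its lanes. However, 10 μM is only about 3 μg/mL, and most leaves with the medium and washes. Against lysate protein of roughly a milligram per millilitre, the remainder should matter little. Serum withdrawal removes proteins that help cells sense LPS, but the fivefold response is given, so that cannot change my prediction.

Finally, I remember that a blot shows accumulated protein, and alveolar cells already carry ICAM-1. Relative synthesis rates are 1, 1, 5 and 3, since halving an increase of four leaves two. With unchanged turnover, both LPS lanes move the same fraction of the way towards their new steady states. An illustrative 16-hour half-life would give about 3 and 2 at harvest, changing the size of the differences but not their order.

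I therefore expect similar basal bands for vehicle and kaempferol alone, the strongest band for LPS, and an intermediate band for kaempferol plus LPS, roughly halfway between basal and LPS. The ratios will approach 1:1:5:3 if turnover is fast and be more compressed if it is slow.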